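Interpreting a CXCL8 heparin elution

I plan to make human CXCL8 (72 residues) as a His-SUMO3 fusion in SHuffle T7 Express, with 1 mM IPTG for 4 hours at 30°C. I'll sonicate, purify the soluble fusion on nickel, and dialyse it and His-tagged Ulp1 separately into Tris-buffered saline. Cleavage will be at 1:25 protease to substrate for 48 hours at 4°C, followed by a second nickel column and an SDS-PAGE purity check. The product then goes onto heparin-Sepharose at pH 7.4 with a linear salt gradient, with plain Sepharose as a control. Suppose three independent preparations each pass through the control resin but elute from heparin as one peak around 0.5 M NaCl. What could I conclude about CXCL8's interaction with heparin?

The main alternative to consider is that something other than free CXCL8 produces the peak. Yeast Ulp1 is not the ideal match for human SUMO3, so cleavage could be incomplete. However, your digestion is long and generous, and the second nickel column removes uncut fusion, tag and protease. Poor cleavage would therefore mainly cost yield. Check that the peak fractions contain the roughly 8 kDa product.

Sonication also releases nucleic acids, which can follow a basic protein through purification without showing on a Coomassie gel. They would have to occupy a substantial fraction of the CXCL8 to matter, and would tend to compete with heparin, causing flow-through or heterogeneous elution. One reproducible peak at 0.5 M makes that unlikely.

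Heparin itself is also a cation exchanger, and plain Sepharose controls for the matrix but not for charge. This limits claims about specificity, although electrostatic attraction is a real part of how chemokines bind heparin.

You could conclude that your recombinant CXCL8 binds immobilised heparin reproducibly at pH 7.4, through a salt-sensitive interaction that survives well above physiological ionic strength and is not explained by the Sepharose backbone. That fits its known behaviour. The 0.5 M value measures retention under your column conditions and cannot be converted directly into a dissociation constant. It also does not establish a preferred sulfation pattern, the oligomeric state that binds, or receptor activity.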